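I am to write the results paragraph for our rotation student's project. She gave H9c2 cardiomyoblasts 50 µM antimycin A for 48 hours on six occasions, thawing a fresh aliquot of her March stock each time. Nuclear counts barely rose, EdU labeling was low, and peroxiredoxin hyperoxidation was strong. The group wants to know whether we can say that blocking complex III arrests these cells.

All six repeats came from the March stock, so only one lot has been tested. Antimycin is a fermentation mixture, and at this dose one lot can arrest H9c2 cells while others spare growth despite similar hyperoxidation. Before writing, I will run three lots from at least two suppliers beside vehicle, checking oxygen consumption and comparing log2(final/initial count) lot by lot. I will name complex III only if they agree at doses that block respiration. Continued division under any sustained block would mean that inhibition alone is not enough here.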